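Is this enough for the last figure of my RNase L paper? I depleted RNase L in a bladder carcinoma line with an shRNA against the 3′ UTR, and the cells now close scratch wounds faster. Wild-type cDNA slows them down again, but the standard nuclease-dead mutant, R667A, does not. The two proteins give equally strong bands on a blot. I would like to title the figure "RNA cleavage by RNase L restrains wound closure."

**Best answer:** So far you can say that R667A did not rescue and that dependence on cleavage is unresolved. The substitution might also change conformation or partner binding, which equal bands cannot exclude. Another active-site mutant could share that defect.

The most useful addition is Y312A, which disables the enzyme from another domain by changing one contact with its activator, 2-5A. Such a mutant can rescue fully where R667A fails. Also include residues 1–335, which keep the interaction domain whole and lack the nuclease.

Express everything at matched levels in your depleted cells. Measure ribosomal RNA cleavage after 2-5A transfection in cells without endogenous activity, and ideally in your bladder line too. Then tabulate activity against wound closure.

One verified inactive variant that rescues argues that cleavage is dispensable, even if the others fail. Bulk assays can miss weak cleavage by Y312A's intact active site, so rescue by the fragment in knockout cells would be stronger confirmation. If every inactive variant fails, your title becomes more plausible but remains unproven.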